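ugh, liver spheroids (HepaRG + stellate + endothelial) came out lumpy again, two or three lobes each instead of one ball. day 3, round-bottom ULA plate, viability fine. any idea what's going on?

Most likely the cells formed several small clusters that met late and haven't finished fusing. Stellate cells can encourage this by contracting local clumps early. With good viability, give them until day 5 to 7, as they often round up.

Next time, strain to single cells, mix thoroughly, seed 1,000 to 2,000 per well and spin at 200 g for two minutes. Leave the plate undisturbed for three days. Differentiated HepaRG clump readily, so check the suspension first.

A quick look at 24 hours helps. Several clusters suggest a seeding problem, while one ball that later buds suggests the cell types are segregating, which dye labelling would confirm. In that case, halve the stellate fraction, or form HepaRG and stellate cores first and add endothelial cells two days later.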